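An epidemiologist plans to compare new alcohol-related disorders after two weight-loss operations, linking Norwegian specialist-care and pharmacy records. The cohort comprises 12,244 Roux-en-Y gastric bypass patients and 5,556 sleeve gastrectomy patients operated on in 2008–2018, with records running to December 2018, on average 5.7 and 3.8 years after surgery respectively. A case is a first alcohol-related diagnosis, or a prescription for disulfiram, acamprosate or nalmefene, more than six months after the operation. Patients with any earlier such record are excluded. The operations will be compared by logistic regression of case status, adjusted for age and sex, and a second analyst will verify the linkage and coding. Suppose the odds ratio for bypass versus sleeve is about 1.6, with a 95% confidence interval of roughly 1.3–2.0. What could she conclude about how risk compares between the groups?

She could conclude that bypass patients were more likely to have become recorded cases by December 2018, but not that they develop alcohol-related disorders at a higher rate. Unequal follow-up could account for the whole result.

Logistic regression asks only whether each patient ever became a case, regardless of how long that patient was observed. After removing the first six months, the average time available is 5.2 years for bypass and 3.3 years for sleeve. For an uncommon outcome arising at a roughly steady rate, the odds are nearly proportional to that time. Identical rates would therefore give an odds ratio of about 5.2/3.3, or 1.6, which is just what she finds. If these disorders tend to emerge several years after surgery, the bias could be larger still.

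Adjusting for age and sex does not remove this difference, and checking the linkage and coding cannot address it. The confidence interval reflects only sampling error around the biased estimate.

She should use a time-to-event analysis, such as Cox regression, starting six months after surgery and censoring at death, emigration or the end of 2018. She should also adjust for or stratify by year of operation, since sleeve operations were more recent and diagnosis and prescribing may have changed. The resulting hazard ratio, with cumulative incidence at a common time such as three years, would show whether any excess after bypass remains.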